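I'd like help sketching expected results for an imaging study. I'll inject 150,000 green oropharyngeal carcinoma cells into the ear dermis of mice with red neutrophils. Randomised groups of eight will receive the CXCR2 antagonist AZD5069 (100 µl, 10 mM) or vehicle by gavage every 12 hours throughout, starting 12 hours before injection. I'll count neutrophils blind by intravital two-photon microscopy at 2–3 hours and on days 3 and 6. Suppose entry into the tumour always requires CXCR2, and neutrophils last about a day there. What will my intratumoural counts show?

I'll start with whether the blockade is in place when the cells arrive. A dose of 100 µl at 10 mM is 1 µmol, or roughly 20 mg/kg, which is substantial for an orally active antagonist with nanomolar potency. Dosing begins 12 hours beforehand, so the first session should be covered. The injection wound will attract neutrophils through several signals, and some may gather nearby, but if tumour entry always requires CXCR2, those signals cannot substitute for it.

Could the drug stop working by day six? Fresh doses keep arriving, and neutrophils are continually replaced, so they are unlikely to develop resistance. Faster clearance or rising chemokine levels could let some cells through just before a dose. However, restoring control counts would require blockade to fail for much of each interval. Given the dose, the twice-daily schedule and this antagonist's slow dissociation from the receptor, I have no good reason to predict that. Some leakage at trough is more plausible, and it would leave a low residual count.

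Next I consider whether neutrophils already inside could hide the effect. There is no tumour before treatment, so there is no established population to clear. Any that slip in early last about a day and will be largely gone by day three. The later counts therefore reflect recent entry, and a small leak cannot keep accumulating over the week.

I would sketch the vehicle group with an early influx at 2–3 hours and substantial intratumoural numbers on days three and six, maintained by continued recruitment. The AZD5069 curve should stay much lower at all three sessions, approaching zero if blockade is complete, with no late catch-up. The absolute gap may be smallest at the first session, when controls are still filling. Neutrophils around the tumour need not fall as much, so keep those counts separate.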